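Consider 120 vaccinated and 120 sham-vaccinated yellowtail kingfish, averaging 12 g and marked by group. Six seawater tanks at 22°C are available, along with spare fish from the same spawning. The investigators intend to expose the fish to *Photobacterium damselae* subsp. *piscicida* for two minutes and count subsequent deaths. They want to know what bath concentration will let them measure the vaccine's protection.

Intact kingfish skin apparently admits few of these bacteria. Approximate mortality as w × p(C), where w is the fraction with an entry site and p(C) is their risk at concentration C. When w is small and accidental, even 10⁷ CFU/mL gives low, erratic mortality. An ethically approved 1–2 mm tail cut under anesthesia before immersion sets w to one, so dose governs mortality. Evidence is limited, so pilot 10⁴–10⁷ CFU/mL in cut and intact spares, seeking 60–80% mortality. Uninjured tankmates likewise rarely become infected, so both groups can share all six tanks.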